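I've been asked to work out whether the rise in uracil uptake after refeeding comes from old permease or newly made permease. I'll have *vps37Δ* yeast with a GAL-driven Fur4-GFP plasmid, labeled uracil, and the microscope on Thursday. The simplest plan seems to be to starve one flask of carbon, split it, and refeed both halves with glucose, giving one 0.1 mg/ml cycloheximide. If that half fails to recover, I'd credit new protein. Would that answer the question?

It would only if old permease could still travel back in the drug. That's the usual assumption, but in these very cells that dose prevents detectable recycling of Fur4-GFP. I can't give a reason, since none is established. Both explanations therefore predict a failed recovery, and I'd credit new synthesis even when the permease was being reused. Checking that Fur4 clears normally in the drug wouldn't help me, because that only tests the inward trip.

I need to stop production well before refeeding by another route. I'll induce for 90 minutes with galactose, close the promoter with 20 minutes of glucose, and starve for 60 minutes. Then I'll put glucose back and pair images with uptake measurements across the next hour.

Could leftover message fool me? I'll take wild type with the same plasmid through the same schedule. It shows no return, so a brightening rim there would warn me of residual synthesis.

Thursday's experiment will have no cycloheximide. If rim signal and uptake rise in *vps37Δ* alone, I'll attribute that recovery to existing permease.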